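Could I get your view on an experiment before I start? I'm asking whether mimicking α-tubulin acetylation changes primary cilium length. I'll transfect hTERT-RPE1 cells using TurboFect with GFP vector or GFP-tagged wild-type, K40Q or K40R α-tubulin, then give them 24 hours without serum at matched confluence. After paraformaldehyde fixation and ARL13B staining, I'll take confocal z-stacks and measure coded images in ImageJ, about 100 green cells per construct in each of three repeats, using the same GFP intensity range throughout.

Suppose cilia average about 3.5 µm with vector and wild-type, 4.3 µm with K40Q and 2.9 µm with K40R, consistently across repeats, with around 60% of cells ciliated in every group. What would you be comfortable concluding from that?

A transfected cell starts making GFP-α-tubulin without any extra β-tubulin, so it is fair to ask whether subunit imbalance disturbs ciliogenesis. The new protein passes through the folding machinery and competes for available β-tubulin, while surplus subunits are largely degraded and endogenous synthesis adjusts. To explain your result, the remaining burden would have to lengthen cilia with one mutant and shorten them with another at comparable GFP levels. Wild-type carries the same burden yet matches vector at 3.5 µm, and ciliation stays at 60% throughout, so imbalance is an unlikely explanation.

Once serum is removed, the cell leaves the cycle and builds its cilium from a mixture of tagged and endogenous tubulin. The endogenous protein can still be acetylated, so the substitution affects only part of the pool, which would tend to soften its effect. At 24 hours some cilia may still be growing, and a construct that delayed cell cycle exit could give younger, shorter ones. A substantial delay should also lower the ciliated fraction, however, and yours is unchanged at matched confluence. I would simply specify the time point, since it need not represent final length.

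I would be comfortable concluding that the acetylation mimic K40Q lengthens primary cilia by about 0.8 µm, or 23%, and non-acetylatable K40R shortens them by about 0.6 µm, or 17%, relative to wild-type in RPE1 cells starved for 24 hours, without a detectable change in ciliation frequency. The opposing effects support a role for K40 acetylation in promoting cilium length. Keep the word “mimic” in the claim, because glutamine only approximates acetyl-lysine, and leave open whether the effect arises in the axoneme or in cytoplasmic microtubules. I would run it as planned.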